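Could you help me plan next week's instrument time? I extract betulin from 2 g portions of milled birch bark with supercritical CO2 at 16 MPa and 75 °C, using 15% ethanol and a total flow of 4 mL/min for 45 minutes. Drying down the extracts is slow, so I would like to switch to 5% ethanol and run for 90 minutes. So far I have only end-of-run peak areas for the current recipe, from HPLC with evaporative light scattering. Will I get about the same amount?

That depends on the shape of the 5% curve, so spend your time measuring it. Doubling the run is a remedy for slower extraction, but cutting ethanol can also lower the final plateau, leaving little for extra time to recover. Alternatively, the 5% run may still be productive long after the 15% run is done and finish close behind. Experience differs between laboratories, so your bark has to settle it.

1. Prepare a betulin calibration that reaches low concentrations. Light-scattering response is nonlinear, and raw areas can exaggerate the gap between recipes while understating late fractions.
2. Extract at both ethanol levels, with repeats, and cut fractions at 5, 15, 30, 45, 65 and 90 minutes. Save the residues.
3. Plot accumulated mg of betulin per gram of bark against the solvent-to-feed ratio, F = flow × time / bark mass. Your two durations correspond to 90 and 180 mL/g. Leave the curves unnormalized so that their heights can be compared.
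4. Estimate a plateau A and a rate constant k for each recipe from Y = A × (1 − exp(−kF)). Do not tie the plateaus together unless the curves meet.
5. Calculate relative yield as R × G. Here R is the 5% yield divided by the 15% yield at 45 minutes, and G is the 5% yield at 90 minutes divided by its value at 45. Never borrow G from the 15% run. It will be around 1.1 if the 5% curve has levelled, but can approach 2 if that curve is nearly straight.
6. Put the 5% residue through the 15% recipe. A new burst of betulin after a flat tail confirms that the weaker fluid stalled with product remaining.
7. If R × G is too small, explore ethanol, temperature and pressure in one Box-Behnken design with repeated center points. Low ethanol may do better cooler or at higher pressure.

Adopt a recipe that plateaus high, and trim its unproductive tail to reduce your drying load.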